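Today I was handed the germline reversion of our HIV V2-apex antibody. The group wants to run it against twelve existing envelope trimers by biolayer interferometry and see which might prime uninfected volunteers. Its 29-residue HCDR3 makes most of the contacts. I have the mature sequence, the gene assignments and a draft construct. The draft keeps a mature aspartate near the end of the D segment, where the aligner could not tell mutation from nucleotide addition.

I should fill that position with whichever residue unexposed people most often carry in the same D-J junction. This construct stands in for the volunteers' B cells, so even a perfect reconstruction of our donor's ancestor would answer the wrong question. Leaving aspartate is no safer, since it may help binding and make weak trimers look adequate.

I need deep heavy-chain data from several donors, because such precursors can be rarer than one in a million. After reverting the clearly templated residues, I will write a pattern from the D motif to the anchored end of HCDR3, with fixed spacing and a wildcard replacing aspartate. Mutated D positions can match either version, and the V-D junction stays free. I will start at 29 residues and widen if hits are scarce.

Then I count each clonotype once per donor and take the commonest amino acid, which may be neither mature nor D-encoded. Does it recur across donors and survive dropping each one? If not, I flag it. Better human priming is unproven, so promising trimers must still face varied natural junctions.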